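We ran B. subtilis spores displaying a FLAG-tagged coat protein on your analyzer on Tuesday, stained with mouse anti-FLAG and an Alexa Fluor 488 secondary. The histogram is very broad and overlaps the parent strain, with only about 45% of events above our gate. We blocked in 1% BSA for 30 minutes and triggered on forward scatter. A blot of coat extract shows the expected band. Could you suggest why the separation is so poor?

My best bet is that the forward scatter trigger is mixing debris and noise with your spores, which sit near its detection limit on many analyzers. The blot confirms that the fusion is present, but not that the tag is exposed or that every spore carries it. I would check these in order:

- The gate may include debris and clumps. Trigger on side scatter with logarithmic scaling, set the threshold against filtered buffer, run slowly and gate singlets. If Tuesday's dim events have distinctly lower scatter, regating may rescue the data.
- Staining may be weak or nonspecific. Compare unstained, secondary-only and fully stained samples of both strains. If the parent brightens, block with 3% BSA for an hour, spin the secondary before use and wash three times with 0.05% Tween 20. Titrate the primary from 1 to 10 µg/ml.
- Spore autofluorescence may be masking the signal. If the unstained parent is already bright, switch to Alexa Fluor 647.
- If the fusion is on a replicating plasmid, some spores may display little or none, even when nearly all retain the resistance marker. How many is hard to predict, so if you see bright and dark spores side by side, compare with a single copy integrated at amyE.
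- The tag may be partly buried. If clean singlets remain dim, try a longer linker, the other terminus or a more exposed carrier.

The quickest test is to examine the stained sample by phase contrast and fluorescence. Rings on nearly every spore point to acquisition, whereas patchy labeling points to staining or display. Report median fluorescence relative to the parent too, since overlapping peaks can give 45% even when every spore is labeled.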